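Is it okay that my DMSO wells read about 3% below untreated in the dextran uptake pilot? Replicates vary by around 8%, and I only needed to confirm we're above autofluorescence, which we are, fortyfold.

Yes, that's fine. A 3% difference is well within your 8% replicate variation, and a signal fortyfold above autofluorescence answers the question your pilot was asking.

Go ahead with the same conditions, keep the DMSO concentration equal across treatment and vehicle wells, and use the vehicle wells as your 100% reference.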